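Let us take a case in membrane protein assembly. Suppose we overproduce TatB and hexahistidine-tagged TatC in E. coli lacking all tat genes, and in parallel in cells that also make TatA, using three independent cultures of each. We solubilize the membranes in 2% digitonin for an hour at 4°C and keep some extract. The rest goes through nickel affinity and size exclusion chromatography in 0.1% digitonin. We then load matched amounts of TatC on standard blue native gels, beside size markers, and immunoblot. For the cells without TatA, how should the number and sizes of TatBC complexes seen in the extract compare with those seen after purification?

Let's follow TatC out of the membrane. TatB and TatC assemble with each other without needing TatA, and digitonin is mild enough to preserve that association. Anything insoluble is left in the pellet before we split the sample, so that loss affects both lanes equally. Our extract should contain assembled TatBC, perhaps with some surplus TatB or TatC from overproduction.

On the nickel column we retain tagged TatC and whatever is bound to it. Free TatB flows through, so a TatB blot may lose bands that were never TatBC complexes. Size exclusion then removes aggregates and small material. Could these steps select or remodel the complexes? Washing removes some lipid, and a narrow pool could trim off minor forms. However, 0.1% digitonin remains above its critical micelle concentration, each oligomer carries several tags, and the column resolves similarly sized assemblies poorly. Pooling the whole peak should therefore preserve the main population.

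Next comes the gel, where Coomassie dye can displace detergent and shake subunits loose. That could generate faint smaller bands, especially from purified material with less protective lipid. To change our answer, it would have to break up a large share of the complex in one sample while sparing it in the other. Both samples meet the same dye with matched TatC, and TatBC is robust enough to survive this method, so minor differences are more plausible. We just shouldn't count every faint band as a species present in the membrane.

We should therefore expect essentially the same TatBC pattern before and after purification: a dominant complex at roughly 400 to 600 kDa against soluble markers, containing both proteins, with any weaker neighbouring forms at similar positions. That apparent size includes bound detergent, lipid and dye. Purification should clean up the sample without substantially changing the number or sizes of its main TatBC complexes, even in the absence of TatA.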